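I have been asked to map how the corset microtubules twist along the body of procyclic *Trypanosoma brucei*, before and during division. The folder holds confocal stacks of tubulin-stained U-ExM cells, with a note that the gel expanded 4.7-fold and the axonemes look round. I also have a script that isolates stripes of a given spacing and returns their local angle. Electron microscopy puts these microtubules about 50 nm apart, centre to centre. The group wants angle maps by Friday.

Every angle will depend on the spacing I enter. It is tempting to type 50 × 4.7 = 235 nm, but expanded corsets repeat at about 300 nm, as though they had grown sixfold. Round axonemes cannot vouch for them, because structures within one cell can expand by different amounts. A tight filter at 235 nm could discard the microtubules and still give me angles, calculated from noise.

So I need the period first. I will take about ten flat patches near the coverslip, average only the corset planes and compute their two-dimensional Fourier transforms. Looking perpendicular to the stripes, I will search about 190–470 nm and note each dominant band's limits, with period = 1/frequency. Transforming that band back should restore the stripes, while transforming everything else should leave few.

Then I can centre the script on my mean and cover the spread, probably with something like 240–380 nm. That expectation comes from limited work with one protocol, so my own patches decide. I will hand over the maps with both the gel factor and the apparent corset factor, period/50 nm.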